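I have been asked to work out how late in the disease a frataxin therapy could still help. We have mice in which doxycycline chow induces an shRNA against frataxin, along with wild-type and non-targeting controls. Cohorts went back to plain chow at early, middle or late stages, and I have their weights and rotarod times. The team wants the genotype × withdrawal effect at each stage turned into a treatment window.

That window requires recovery caused by frataxin. Plain chow also removes doxycycline, which inhibits mitochondrial translation and may selectively hurt deficient mice. My controls lack that vulnerability, so either explanation predicts the interaction.

At each stage, I will keep doxycycline unchanged and randomize mice to empty vector or shRNA-resistant frataxin, dosed for near-normal expression without overloading the heart. That contrast will define the window, with withdrawal as a comparison. Evidence for this drug sensitivity is thin and varies between labs, so I should check whether recovery precedes the protein's return.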